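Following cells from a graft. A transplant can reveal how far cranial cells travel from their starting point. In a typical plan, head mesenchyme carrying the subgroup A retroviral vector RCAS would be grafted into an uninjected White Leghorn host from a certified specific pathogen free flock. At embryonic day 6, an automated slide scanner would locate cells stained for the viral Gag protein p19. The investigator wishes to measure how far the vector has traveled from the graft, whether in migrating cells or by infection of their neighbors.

The measurement assumes that host tissue is unstained until the vector arrives. In some certified White Leghorn flocks, however, untreated day 6 heads contain Gag-positive retina, brain and mesenchyme, sometimes over broad areas. A scanner records these cells like any others, and one distant patch can greatly inflate the apparent range.

Screen the host flock before grafting. Take about eight unoperated embryos at day 6, because one flock can contain both positive and negative individuals. Stain every fifth 10 μm cryosection through the head with the p19 antibody AMV-3C2 at 1:5, and scan with the experimental settings. Include known infected tissue and a secondary-only control. Testing amniotic fluid for virus is no substitute, as it is negative even in embryos that stain.

When the controls work and all eight are blank, accept distributions that recur across grafts, retain unoperated controls, and confirm isolated distant cells with another marker. When any stains, obtain a flock that passes, or use chicken anti-RSV A antiserum at 1:5000 after showing that it labels infected tissue and leaves the unoperated embryos' Gag-positive patches unlabeled.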